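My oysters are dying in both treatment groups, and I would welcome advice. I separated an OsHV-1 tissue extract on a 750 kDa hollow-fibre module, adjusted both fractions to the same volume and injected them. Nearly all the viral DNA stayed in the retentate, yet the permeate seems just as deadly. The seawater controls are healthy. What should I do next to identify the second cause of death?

The same virus could explain both groups. These fibres can leak about one genome in twenty, some in infectious particles, and that dose can still saturate mortality.

Multiply the permeate's qPCR concentration by your injection volume to see what each oyster received. Then pass it through 500 kDa, restore both new fractions to the starting volume, and compare survival alongside feed and seawater. If lethality stays with the retained viral DNA, escaped virus is the likely explanation. That cutoff has limited support, so go lower if its permeate still kills.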